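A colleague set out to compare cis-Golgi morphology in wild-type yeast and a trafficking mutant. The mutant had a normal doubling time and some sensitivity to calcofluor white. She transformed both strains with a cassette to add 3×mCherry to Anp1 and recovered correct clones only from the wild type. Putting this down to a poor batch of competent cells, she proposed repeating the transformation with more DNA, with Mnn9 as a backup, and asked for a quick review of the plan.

Anp1 and Mnn9 are working parts of the machinery that mannosylates wall proteins, and they stay in the Golgi only through continual recycling. A trafficking mutation can therefore affect both whether they can be tagged and what their fluorescence means. A bulky tag probably costs a little activity, which a mutant may be unable to spare despite growing normally. If more DNA did yield a clone, poor retention of the enzyme could still make existing cisternae look absent, even with a smaller tag.

The most useful change is to choose a different marker, as follows.

1. Write down the mutant's defects. Calcofluor sensitivity already argues against tagging mannosylation machinery, as would zymolyase sensitivity, underglycosylation or a thin mannoprotein layer.
2. Remove that pathway from the shortlist, backups included. Mnn9 goes, and so does Vrg4, which supplies the enzymes with GDP-mannose.
3. Look for a Golgi protein already tagged in this mutant. In ecm9Δ, for example, Yol107w tolerates C-terminal 3×EGFP. A different mutant or a red fusion needs fresh checks of tolerance and brightness.
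4. Transform both strains side by side, including SEC7 as a control locus. If only the candidate fails, and only in the mutant, suspect a genetic interaction and switch. Distrust rare survivors, which may have suppressors or shortened tags.
5. Establish cis localization against Anp1 in the wild type, using the clone she already has. Compare the candidate with late-Golgi Sec7 in both strains, and measure total and punctate fluorescence before interpreting counts.
6. Restore the deleted gene and confirm that any difference reverses.

Her failed transformation does not prove lethality. The precedent is itself limited to failed construction in one deletion and one background, so nobody should assume it applies to every mutant. She can settle that question by tagging ANP1 in a heterozygous diploid and dissecting tetrads.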